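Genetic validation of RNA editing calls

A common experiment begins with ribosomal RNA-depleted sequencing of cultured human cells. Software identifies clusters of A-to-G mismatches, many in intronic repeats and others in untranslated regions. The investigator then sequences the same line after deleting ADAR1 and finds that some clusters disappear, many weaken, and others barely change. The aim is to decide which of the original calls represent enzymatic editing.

The intronic reads matter because nuclear ADAR2 edits intronic repeats widely. Alone, it may preserve nearly half of clustered Alu editing, so surviving ADAR1 deletion does not make a call false. Delete both enzymes and compare G/(A+G) over identical, adequately covered regions. A fall of at least 85% from wild type validates a cluster, no change marks an artifact, and anything between is ambiguous. Reserve the single knockout for measuring ADAR1 dependence. Because laboratories disagree about the residual's size, measure it locally by comparing the two knockouts.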